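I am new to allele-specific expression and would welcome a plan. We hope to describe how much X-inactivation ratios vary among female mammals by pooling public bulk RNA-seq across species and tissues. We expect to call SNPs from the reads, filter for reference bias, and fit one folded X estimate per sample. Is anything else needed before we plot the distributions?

Yes, each sample needs two more estimates. Run the unchanged pipeline on the two autosomes closest to that species' X in size. Despite bias filtering, a small fraction of public samples are uneven on autosomes and X alike. Nobody knows why, but inactivation leaves autosomes alone, so those X values cannot stand for cell proportions and are likely to stretch your distributions.

Take 0.60 as a working threshold, and drop a sample when either autosome meets it. Expect to keep the vast majority, and plot your distributions from those.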